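Conditions vigorous enough to make the change you want can often make a second change as well. Heat two amino esters with excess base to join them through a sulfamide, and you may get several three-dimensional arrangements from pure ingredients. The base probably plucks off protons that then return on either face.

Or try giving small ketones a charge in a discharge source fed with very dry gas. The intact ions almost vanish and fragments appear, probably because protonation now releases too much energy. Each time, the expected species dwindles while its relatives multiply.

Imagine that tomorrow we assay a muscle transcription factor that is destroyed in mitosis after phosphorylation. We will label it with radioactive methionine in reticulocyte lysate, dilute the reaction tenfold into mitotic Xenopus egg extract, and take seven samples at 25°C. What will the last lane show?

Ask what else the production step can do, because anything it adds will travel into the measurement. In place of base or dry gas we have lysate kinases, and in place of isomers or fragments, protein already carrying phosphates.

You could not deduce the consequence from those examples. This particular factor is vulnerable when partly phosphorylated and protected when heavily phosphorylated. The lysate shortens its journey to safety, so expect some destruction and a persistent slow band that exaggerates resistance.

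To expose the difference, reserve half the translation and incubate the rest with bead-bound alkaline phosphatase, 30 minutes at 37°C. Spin each half through a desalting column, leaving the beads behind. Then add matched counts to the same extract and total all the bands at each time. The treated half should climb to the top band later and disappear more completely.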